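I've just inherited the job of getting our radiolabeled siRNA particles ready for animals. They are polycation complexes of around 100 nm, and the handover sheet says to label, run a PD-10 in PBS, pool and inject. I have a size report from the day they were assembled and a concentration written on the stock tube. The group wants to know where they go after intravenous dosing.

My size report describes particles that haven't met the column yet. That matters, because the cleanup itself can produce micron-scale clumps. If those catch in the lungs, I could mistake a preparation artifact for targeting.

I'm tempted to spare fragile complexes any more handling, but a sterile 0.22 µm PVDF filter should cost only about a fifth of the material. I'll put the pooled fractions through one, provided the main population stays comfortably smaller than the pores.

The number on the tube is then useless for dosing, possibly twenty times too high. I'll read the filtrate against a dilution series of our particles and count an aliquot. Multiplying dose per kilogram by animal mass and dividing by that measured concentration gives my volume, which must be allowable and radioactive enough.

This has little validation across formulations, so I'll try stable metal first, checking recovery and size at every stage. I want one final peak, polydispersity below about 0.3, and a gel showing free siRNA only after heparin.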